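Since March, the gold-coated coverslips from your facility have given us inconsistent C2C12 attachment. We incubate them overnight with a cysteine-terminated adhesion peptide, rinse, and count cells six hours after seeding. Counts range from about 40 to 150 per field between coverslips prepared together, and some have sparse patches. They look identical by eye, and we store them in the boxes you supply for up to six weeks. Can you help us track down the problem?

The likeliest cause is uneven peptide binding to gold that has become contaminated in storage. Gold picks up airborne organics and material from plastic boxes within hours to days, invisibly, and these hinder thiol attachment. We should also check whether our deposition or packaging changed in March, so please send your batch numbers and a few unused coverslips.

Try cleaning immediately before coating, with 10 minutes of UV-ozone or a minute or two of oxygen plasma, then 20 minutes in ethanol to reduce the gold oxide. Rinse with water and go straight into peptide. Water should spread evenly just after cleaning, and beading suggests remaining contamination.

The next suspect is oxidised peptide, especially if you started a new lot or stock around March. Check free thiol with Ellman's reagent, and use fresh single-use aliquots in degassed buffer near pH 7. Keep coverslips submerged, since bubbles and drying leave bare patches. Uneven seeding is also possible, so remix the cells between wells and let plates sit for 15 minutes before moving them.

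To distinguish these, compare freshly deposited, stored, and stored but cleaned coverslips, three or four each, using fresh peptide and one cell suspension, alongside tissue culture plastic. If cleaning rescues attachment, it's storage. If plastic varies too, it's seeding. If all the gold performs poorly, try another peptide lot and gold from another source, which would reveal a fault in our process.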